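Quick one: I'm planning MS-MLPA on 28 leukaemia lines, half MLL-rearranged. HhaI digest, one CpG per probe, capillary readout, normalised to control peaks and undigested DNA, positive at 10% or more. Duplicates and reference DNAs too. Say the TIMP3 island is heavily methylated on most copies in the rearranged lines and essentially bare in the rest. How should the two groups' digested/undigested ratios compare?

HhaI cuts unmethylated GCGC sites and is blocked by CpG methylation. In MS-MLPA, a probe bound to an unmethylated target is therefore cut and gives no amplifiable product, while one on a methylated target survives. After normalisation to control peaks, the digested/undigested ratio approximates the fraction of copies methylated at that site.

One concern is that a single CpG may not represent the island. This matters when methylation is patchy, but the probed site would have to be spared on most copies across many lines to erase the difference. With a heavily methylated island in one group and a bare one in the other, that is unlikely.

Incomplete digestion could also lift the unmethylated lines, but about a tenth of their targets would have to escape cutting to reach the threshold. A normal digest leaves much less, and unmethylated reference DNA would reveal a general failure. Aneuploidy is common in leukaemia lines, but copy number changes at TIMP3 or the control loci largely cancel because each digest is compared with the same line's undigested DNA.

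The MLL-rearranged lines should therefore have much higher ratios, roughly 0.7 to 1.0 depending on the fraction of methylated copies, and score clearly positive. The other lines should sit near zero, typically below about 0.05, and score negative at the 10% cutoff.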